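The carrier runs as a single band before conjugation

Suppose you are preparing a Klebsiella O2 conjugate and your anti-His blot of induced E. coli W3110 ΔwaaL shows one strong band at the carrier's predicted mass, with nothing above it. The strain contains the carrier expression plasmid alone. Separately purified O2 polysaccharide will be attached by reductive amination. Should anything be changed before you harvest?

This is the expected result. The cells are supplying plain protein, and the sugar will be attached later in a chemical reaction.

A weak or absent ladder deserves attention when glycosylation is meant to happen inside the cell. In particular, when PglL transfers O2 in W3110 ΔwaaL, the leftover wbbH-wbbL genes suppress the reaction, and low conversion despite confirmed O2 synthesis is a reason to delete them. Your strain has neither the transferase nor the O2 pathway, and those host genes play no part in coupling purified materials.

Check that the carrier is in the soluble fraction, purify it, and confirm its purity on a stained gel. Exchange it into an amine-free coupling buffer, since Tris or glycine would compete in the reaction. Keep some uncoupled protein to run beside the product, where you should then see material of higher mass. If coupling is poor, examine polysaccharide activation and the reaction conditions.

Leave the host unchanged, harvest the culture and continue to purification.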